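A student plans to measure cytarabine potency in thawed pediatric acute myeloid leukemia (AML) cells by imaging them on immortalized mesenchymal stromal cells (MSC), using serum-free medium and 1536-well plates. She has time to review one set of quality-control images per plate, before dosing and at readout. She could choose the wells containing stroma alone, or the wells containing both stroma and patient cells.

Question 1. Which should she choose?

She should review the cocultures. Adding leukemia cells can detach the monolayer while stroma-only wells stay intact.

Question 2. What if she finds large holes and dense clumps?

She should distrust those counts and potency estimates.

Question 3. How should she repeat that sample?

Alongside fresh medium, she should suspend freshly thawed cells in AIM-V conditioned on MSC for three days, adding it as one third of the final volume. This markedly reduces detachment without eliminating it, so she should inspect again and use the intact cocultures.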